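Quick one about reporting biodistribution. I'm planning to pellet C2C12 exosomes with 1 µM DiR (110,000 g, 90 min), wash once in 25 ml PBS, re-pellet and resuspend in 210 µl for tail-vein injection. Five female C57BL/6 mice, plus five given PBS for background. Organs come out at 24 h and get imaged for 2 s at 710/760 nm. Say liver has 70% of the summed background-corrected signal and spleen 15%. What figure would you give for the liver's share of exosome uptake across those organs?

I start from the fact that dyes like DiR were developed for labelling cells, which offer plenty of membrane and pellet at speeds that leave small dye aggregates behind. Exosomes have the necessary bilayer, but at 110,000 g some aggregates can come down with them. The 25 ml wash should dilute leftover supernatant by roughly a hundredfold or more, so my concern is only the dye that pellets and resuspends twice.

How much would that have to contribute? If a fifth of the organ signal came from unbound dye, and 90% of that went to liver, the exosomes' true liver share would be 65%. If only half went to liver, it would be 75%. To change the picture substantially, stray dye would need to supply around half the signal and also distribute quite differently from vesicles. With only 1 µM dye, losses to tube walls and supernatants, and an ordinary exosome yield, I think that is the less likely case. PBS mice cannot measure it, though. That takes DiR carried through the same spins without exosomes.

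I also wonder about the imaging, which treats light as proportional to dye, as it would be in a thin, clear sample. Liver and spleen are both rich in blood, and liver is thicker, so it may be somewhat undercounted. Imaging excised organs in the near infrared limits this. Even a 25% undercount of liver relative to everything else would only move its share to about 76%, provided the two-second exposure does not saturate.

I would give about 70%, worded as the liver's share of background-corrected DiR fluorescence across the sampled organs at 24 hours, and treat it as an approximate measure of their relative exosome uptake. It is a whole-organ share, so it should not be presented as a percentage of injected dose or as uptake per gram.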